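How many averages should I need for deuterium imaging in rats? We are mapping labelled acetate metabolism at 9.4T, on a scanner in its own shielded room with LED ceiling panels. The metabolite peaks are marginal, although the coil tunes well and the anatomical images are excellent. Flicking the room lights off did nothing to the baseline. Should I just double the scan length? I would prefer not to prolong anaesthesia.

Before adding time, measure the noise with the lighting circuit breaker off. LED drivers can remain live when the lamps are dark, so your check may have compared two equally contaminated states. Good proton images do not exclude interference at your deuterium frequency of about 61 MHz.

Ask facilities which breaker it is, as it may be in the technical room. Confirm that you may use it and that safety systems, anaesthesia, warming and animal monitoring are unaffected.

Load a phantom, shut the RF door and acquire without transmitting, at constant gain and bandwidth. Run lights on, switch off and breaker off several times each, comparing spectra, standard deviations and, for an array, channel covariance.

Divide each standard deviation by the breaker-off one. The square of that ratio is your averaging penalty, so 1.3 would mean about 70% longer.

Unless the switch is equally quiet, keep the breaker off for animals, prescans and calibrations. This advice originates from one 7T system, so let your own measurements decide.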